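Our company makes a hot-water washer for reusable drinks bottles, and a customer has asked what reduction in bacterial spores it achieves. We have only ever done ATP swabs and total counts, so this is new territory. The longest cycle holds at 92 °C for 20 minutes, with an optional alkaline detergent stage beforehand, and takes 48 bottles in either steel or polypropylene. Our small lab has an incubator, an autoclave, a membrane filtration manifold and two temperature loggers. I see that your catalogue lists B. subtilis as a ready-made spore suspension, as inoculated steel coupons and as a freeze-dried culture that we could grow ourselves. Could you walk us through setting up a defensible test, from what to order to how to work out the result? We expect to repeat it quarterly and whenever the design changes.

I'd order the ready-made suspension and dry it onto your own bottles, which tests both materials and their real shape. Ask for at least 10⁸ spores/mL and a certificate giving the strain, count, moist-heat D-value and how the spores were grown and purified. Lightly washed spores, especially plate-grown ones, tend to survive hot water better than highly purified ones, so a very clean suspension could flatter your washer. Coupons are convenient for routine checks but only represent steel, while growing your own adds work and variability. You'll also need tryptic soy agar, 0.45 µm membranes and sterile phosphate buffer with 0.1% Tween 80.

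First, move your loggers around inside bottles over several fully loaded cycles to find the coldest positions. Then run a pilot before promising anything, because spores can survive 92 °C for 20 minutes in large numbers, and much of your reduction may come from washing them off. How much purity matters for spores dried on bottles is uncertain, so if two grades are available, pilot both and use the tougher one.

Spot 0.1 mL, about 10⁷ spores, onto a hard-to-wash area inside each bottle and let it dry. For each material, use five test bottles, three inoculated but unwashed controls, and one uninoculated bottle washed alongside to reveal transfer. Include the cold positions and fill the remaining spaces. Do three separate runs with detergent and three without.

Recover spores by swabbing the spot and shaking the swab in the bottle with 100 mL of buffer. Plate dilutions for controls, and filter 1 mL, 10 mL and the remainder for washed bottles, adding dilutions in the pilot. Incubate at 35 °C for 48 hours. Check that detergent residue doesn't suppress growth by adding about 50 spores to a washed blank's rinse, aiming for at least 70% of the count in clean buffer.

Log reduction is the mean log count per control bottle minus the log count per washed bottle, so 5,000,000 falling to 5,000 is three logs. If nothing grows, report "greater than" using your detection limit. Give the mean and worst result for each material and cycle, described as combined removal and inactivation of that strain and preparation.

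Agree the pass mark with your customer beforehand. Quarterly, repeat just the worst case, and rerun everything after design changes. Reorder the same preparation and run each new lot alongside the old, so that a change in the spores isn't mistaken for a change in the washer.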